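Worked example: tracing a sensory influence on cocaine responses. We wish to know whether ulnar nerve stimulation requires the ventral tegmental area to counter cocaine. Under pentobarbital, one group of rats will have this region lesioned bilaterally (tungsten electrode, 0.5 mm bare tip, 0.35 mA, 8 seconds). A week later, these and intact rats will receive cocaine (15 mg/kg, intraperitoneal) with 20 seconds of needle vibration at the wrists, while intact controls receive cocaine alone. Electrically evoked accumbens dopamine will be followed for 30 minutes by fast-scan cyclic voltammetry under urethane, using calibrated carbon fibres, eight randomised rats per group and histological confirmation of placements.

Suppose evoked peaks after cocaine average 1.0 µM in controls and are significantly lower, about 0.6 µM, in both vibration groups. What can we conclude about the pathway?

My first temptation is to say that vibration still works after the lesion, so the ventral tegmental area is unnecessary. But the dopamine I'm measuring comes from axons whose cell bodies lie in that very region. The lesion damages the source of my signal as well as the proposed relay.

How much would it remove? A current of 0.35 mA for 8 seconds delivers 2.8 mC, which I'd roughly expect to destroy tissue 0.5–1 mm across. The region is about a millimetre wide on each side and somewhat longer, so losing a quarter to over half of its projection is plausible. A week is enough for severed axons to degenerate. Surviving terminals can maintain resting dopamine fairly well, but electrically evoked release falls as terminals are lost, and cocaine blunts any compensation from reduced uptake.

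Now I can set two explanations side by side. If the lesion spares release and vibration still inhibits it by 40%, I get 0.6 µM. If the lesion removes 40% of release and completely abolishes the vibration effect, I also get 0.6 µM. The loss needed to reverse my interpretation sits squarely within the likely range. Indeed, with a 40% loss and preserved inhibition, I'd expect about 0.36 µM. Neither electrode calibration nor placement histology tells me what these lesioned rats would have released without vibration.

I can conclude that vibration lowers evoked dopamine after cocaine in intact rats, but I can't tell whether it requires the ventral tegmental area. I need lesioned rats given cocaine alone, ideally in a sham-or-lesion by vibration-or-none design, with responses also expressed against each rat's pre-cocaine baseline. If lesioned rats give about 0.6 µM without vibration too, the lesion has abolished the effect. If vibration still reduces their response proportionally, the effect survives, though it could still act through spared tegmental tissue.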